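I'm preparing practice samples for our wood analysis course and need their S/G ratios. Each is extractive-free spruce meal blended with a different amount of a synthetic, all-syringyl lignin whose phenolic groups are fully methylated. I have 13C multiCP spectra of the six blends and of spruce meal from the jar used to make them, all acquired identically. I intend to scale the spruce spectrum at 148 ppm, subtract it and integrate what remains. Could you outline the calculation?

Your subtraction is appropriate. It causes trouble when softwood stands in for the G lignin of a hardwood. There it can roughly halve S/G, probably because the softwood has a 153 ppm shoulder that the hardwood's G does not match, and constrained peak fitting is preferable. In your blends, all the G comes from the very spruce you are subtracting, so that shoulder is present in the right proportion and ought to be removed.

Give all spectra the same referencing, line broadening and baseline treatment. Scale the spruce to each blend at 148 ppm, where your fully etherified S polymer should contribute little, and subtract. Integrate the remaining 153 ppm peak for S. For G, integrate the scaled spruce's whole carbon 3 and 4 band, including its shoulder. Divide S by G without a carbon-count correction, since both areas represent two carbons per unit.

Labs have had mixed results with S/G from solid-state spectra, so check yours. The difference should be nearly flat around 146–148 ppm, and S/G should rise in proportion to the mass of polymer added per gram of spruce.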